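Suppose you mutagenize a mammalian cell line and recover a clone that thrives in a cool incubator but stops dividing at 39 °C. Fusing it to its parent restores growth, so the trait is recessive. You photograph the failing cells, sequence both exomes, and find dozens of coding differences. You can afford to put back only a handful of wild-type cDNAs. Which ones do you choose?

Start with your photographs, and pick genes that serve the process you see failing. You may be tempted to consider only missense changes in essential genes, imagining a protein that unfolds when warm. That happens, but heat can also make a dispensable protein necessary. Cells lacking it entirely then look healthy until you warm them. So keep homozygous or hemizygous stops, frameshifts and splice-site changes beside the missense candidates, and test both kinds. Never penalize a gene for being dispensable at 37 °C, because your cells are failing at a different temperature.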